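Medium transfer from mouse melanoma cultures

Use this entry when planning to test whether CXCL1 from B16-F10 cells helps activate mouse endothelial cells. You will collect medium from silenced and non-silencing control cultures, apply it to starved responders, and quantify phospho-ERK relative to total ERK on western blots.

1. Match producer counts and confirm CXCL1 loss by ELISA for several siRNAs, so that the comparison is fair.
2. Prepare every medium both full strength and diluted twentyfold in serum-free medium, because full strength may mask successful silencing. Twentyfold works for human U87 IL-8 on brain endothelium and, though unproven here, costs few wells.
3. Stimulate all groups together, including serum-free wells to define resting ERK activity.
4. Report knockdown against control at each strength before calling anything negative. If only the diluted pair separates, retain CXCL1 and continue at that strength.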